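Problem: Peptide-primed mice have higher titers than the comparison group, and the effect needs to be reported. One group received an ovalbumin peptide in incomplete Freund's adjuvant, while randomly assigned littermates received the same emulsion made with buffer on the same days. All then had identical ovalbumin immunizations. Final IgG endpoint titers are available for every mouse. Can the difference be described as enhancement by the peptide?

Check: Look at what the comparison animals were injected with. When they receive an unrelated peptide, that peptide can itself lower the later antibody response, perhaps threefold, so that useless priming looks helpful. Such a design needs an adjuvant-only group to show which group moved. Here the comparison emulsion contained only buffer and adjuvant. There was no control peptide to depress the baseline, and the ordinary two-group analysis is right.

Action: Convert each titer to log10. Subtract the comparison mean from the primed mean, and obtain a 95% confidence interval with Welch's t procedure. Raise 10 to the power of the difference and of each limit to express the result as a fold change.

Interpretation: If the whole fold-change interval lies above 1, report that peptide priming increased anti-ovalbumin IgG relative to adjuvant alone. If it includes 1, an increase has not been established, and the limits show how large an effect remains plausible. No additional group is needed for this claim.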